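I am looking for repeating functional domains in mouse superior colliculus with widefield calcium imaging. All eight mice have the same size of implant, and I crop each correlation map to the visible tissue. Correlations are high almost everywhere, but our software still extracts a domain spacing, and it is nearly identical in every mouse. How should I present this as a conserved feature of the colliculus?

High correlations inside nearly identical crops mean that you are fitting much the same plateau eight times. Its edges can give a wavelet fit a believable, repeatable wavelength without any domains.

Fill each mouse's crop with a constant and rerun the unchanged analysis. If the software removes the mean, use a smooth, nonperiodic decay with matched noise. Test real against control wavelengths, paired by mouse. Claim a spacing only if they differ and you can see repeating patches. Otherwise, call the spacing unestablished, which leaves open whether domains exist.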